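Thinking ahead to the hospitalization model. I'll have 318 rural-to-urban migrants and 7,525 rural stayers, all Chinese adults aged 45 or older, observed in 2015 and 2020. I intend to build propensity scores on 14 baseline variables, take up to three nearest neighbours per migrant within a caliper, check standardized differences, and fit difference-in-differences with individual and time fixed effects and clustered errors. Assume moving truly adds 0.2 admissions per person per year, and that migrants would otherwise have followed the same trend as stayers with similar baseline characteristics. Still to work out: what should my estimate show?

Let's imagine that we get the wrong answer despite excellent balance. What could the standardized differences have missed? The main candidate is something after 2015, such as a new illness that prompts both a move and more admissions. Neither baseline matching nor fixed effects would remove that. But we have assumed that migrants would otherwise track similar stayers, which excludes it here. The same assumption covers regression to the mean, provided our 14 variables capture the relevant similarity.

Next, the caliper might discard unusual migrants and change whose effect we estimate. That matters only if many are dropped and their response is different. With about 24 stayers available per migrant, we should lose few.

That leaves sampling noise. If we take a rough standard deviation of 0.8 to 1.0 for individual changes in annual admissions, then 318 migrants and around 900 controls give a standard error near 0.06.

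So we should see a migrant-by-2020 coefficient of about +0.2 admissions per person per year, with a 95% interval of roughly 0.08 to 0.32 if the estimate lands on the truth. It will probably be statistically significant, and we read it as the average effect among the matched migrants.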